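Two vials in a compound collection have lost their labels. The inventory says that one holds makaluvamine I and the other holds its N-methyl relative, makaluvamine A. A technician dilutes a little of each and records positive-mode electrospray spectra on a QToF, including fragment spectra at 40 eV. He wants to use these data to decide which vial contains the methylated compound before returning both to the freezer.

**1. Would loss of •CH₃ or CH₄ identify the methylated sample?**

It would not. Makaluvamine I has no methyl group, yet it undergoes both losses, apparently through rearrangement of its pyrroloiminoquinone core. Better mass accuracy cannot resolve this, because •CH₃ weighs the same whatever its origin.

**2. What should he compare?**

After checking mass bias on a known compound, he should look for the HCN and CH₃NO losses that suggest unbranched makaluvamines. He should then compare precursor formulas. Protonated makaluvamine I is calculated at m/z 188.0818, and A at 202.0975. That CH₂ difference of 14.0157 Da should recur in fragments that keep the core.

**3. What can he write on the vials?**

If formulas and fragments agree, the heavier compound is "putative N-methyl" and the lighter is "putatively unmethylated", even if both lose •CH₃. An extra carbon could belong to another isomer, and this approach is not a validated classifier. To restore the full names, he should match retention times and spectra to authentic standards run alongside, or use NMR.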